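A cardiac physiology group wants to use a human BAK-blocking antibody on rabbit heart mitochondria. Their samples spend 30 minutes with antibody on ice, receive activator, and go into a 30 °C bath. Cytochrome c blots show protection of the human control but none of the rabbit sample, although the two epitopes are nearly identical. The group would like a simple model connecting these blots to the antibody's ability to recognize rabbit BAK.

The only time allowed for binding before activation was spent on ice. Since activation can destroy the epitope and release is permanent, protection depends largely on the fraction f already bound.

With antibody sites in excess at concentration C,

df/dt = kon × C × (1 − f) − koff × f.

Starting from zero, with KD = koff/kon,

f(t) = [C/(C + KD)] × [1 − exp(−(kon × C + koff) × t)].

Because exp(−3) is about 0.05, reaching 95% of the plateau takes 3/(kon × C + koff). Cold generally lengthens this time. An ortholog may also have a smaller kon despite similar contact residues, perhaps because a loop must move first. Human BAK could thus be covered while rabbit BAK remains free.

The remedy is to speed binding before activation. Pre-incubate both species at 30 °C, initially for 30 minutes with 0.1 mg/mL antibody, alongside iced samples and warmed activator-free controls. Then activate and judge reactivity.

Constants measured at 25 °C do not transfer to ice, so check occupancy by native gel shift. If it plateaus low, raise C, because waiting cannot exceed C/(C + KD).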